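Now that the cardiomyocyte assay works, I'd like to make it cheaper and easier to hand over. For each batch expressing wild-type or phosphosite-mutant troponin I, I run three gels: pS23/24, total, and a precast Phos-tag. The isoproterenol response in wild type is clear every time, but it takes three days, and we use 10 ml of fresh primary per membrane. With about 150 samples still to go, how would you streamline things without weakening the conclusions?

I'd combine pS23/24 and total troponin I on one two-color fluorescent blot, using primaries from different hosts. Choose a total antibody that binds away from the phosphosites, and check on a few existing lysates that the ratios match your separate blots and are linear with loading.

Keep Phos-tag for about three independent batches per construct, plus any claim about stoichiometry or other sites. It matters for the mutant, where losing the epitope says nothing about remaining phosphorylation.

Cut primary to 2 to 3 ml in a sealed pouch. Freeze lysates in aliquots and run 26-well gels, keeping each batch together with a pooled isoproterenol-treated reference. That makes roughly seven or eight gels. For handover, write a one-page protocol with an example blot and an acceptable range for that reference.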